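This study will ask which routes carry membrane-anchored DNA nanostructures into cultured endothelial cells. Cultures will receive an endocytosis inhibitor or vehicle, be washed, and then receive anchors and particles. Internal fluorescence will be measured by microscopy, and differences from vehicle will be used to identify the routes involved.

Inhibition precedes attachment in this design, and such pretreatment can reduce surface signal despite anchoring. Lower internal fluorescence alone will therefore not count as blocked entry. We will also stain surface particles and count nuclei, comparing each signal with its own vehicle control per cell and per cell area. Cell loss or shrinkage will prompt a gentler repeat. Where healthy cells retain their surface signal, uptake will be read conventionally. Where it falls, we will first try titrating particles on vehicle cells to match it, and assign a route only if an uptake deficit remains.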